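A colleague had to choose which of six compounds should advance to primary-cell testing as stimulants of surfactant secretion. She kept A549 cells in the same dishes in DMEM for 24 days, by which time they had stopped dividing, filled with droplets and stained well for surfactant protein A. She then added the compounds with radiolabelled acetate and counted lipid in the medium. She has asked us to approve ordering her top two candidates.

Ranking compounds on the most mature-looking cultures is common practice, but here that appearance accompanies metabolic decline. Old unpassaged A549 cells store sterol esters and regain surfactant protein A while secreting poorly and making almost no phosphatidylglycerol. Expect around a third to be dead or dying. Her leading compounds might simply release membrane lipid from fragile cells, so the order should wait.

The essential correction is to repeat the ranking near day 7, when secretion per unit protein is highest. She should plate 3,000 cells per square centimetre in low-glucose DMEM with 10% serum. On day 5, she should add compounds or vehicle in serum-free medium containing 0.5 µCi/mL carbon-14 acetate, then collect medium and cells 48 hours later.

Each score is extracted lipid counts per millilitre multiplied by medium volume and divided by cell protein, relative to vehicle. Annexin V and propidium iodide staining of unlabelled companions will flag compounds that kill cells. The best day is only loosely established, and vehicle dishes collected on days 4, 7 and 10 would check it.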